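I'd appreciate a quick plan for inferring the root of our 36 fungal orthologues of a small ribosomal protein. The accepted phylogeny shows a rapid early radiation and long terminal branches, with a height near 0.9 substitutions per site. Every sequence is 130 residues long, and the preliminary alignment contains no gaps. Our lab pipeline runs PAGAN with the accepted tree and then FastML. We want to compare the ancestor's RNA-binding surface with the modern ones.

Check the gap frequency first, because it decides whether your pipeline needs changing. When an old radiation is also rich in indels, supplying PAGAN with the correct tree can worsen the root, and MAFFT L-INS-i becomes the better choice. Your proteins have equal lengths and align without gaps, so aligners have little to disagree about.

Run PAGAN with the accepted tree as usual, followed by marginal reconstruction in FastML on that tree. Then compare the binding surfaces, noting the posterior probability of each ancestral residue.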